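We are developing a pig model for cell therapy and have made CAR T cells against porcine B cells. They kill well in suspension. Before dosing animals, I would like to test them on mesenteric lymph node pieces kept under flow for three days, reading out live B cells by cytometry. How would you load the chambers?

Encase four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C, and perfuse once it sets. Skip the customary collagen sponges, which let lymphocytes escape and leave tissue less viable. Add CAR T cells to the medium at 24 hours without removing the gel. With human tissue, small numbers get in despite the narrow pores and deplete B cells within two days. Compare against untransduced cells. Pig tissue may differ, so first check both mounts for viability and shed cells, and verify entry in sections.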